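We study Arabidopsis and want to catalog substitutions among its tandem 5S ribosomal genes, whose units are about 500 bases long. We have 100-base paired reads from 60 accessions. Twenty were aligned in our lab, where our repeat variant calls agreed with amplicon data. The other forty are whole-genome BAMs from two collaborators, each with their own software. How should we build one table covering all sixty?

Begin by putting all sixty through the same genome alignment. That step decides whether a read lands in your target array or in related sequence elsewhere. Realigning afterward to one unit neither retrieves lost reads nor removes intruders, so differences between laboratories could look like differences between accessions.

Unless the collaborators' headers show your exact pipeline, request their raw reads, or group each whole BAM by read name and export paired FASTQ. Map every read to the whole genome with the aligner, version, options, and reference you validated. Converting only the 5S region would preserve their selection. Keep their alignments only if several accessions processed both ways give matching calls.

Next, extract within strict array boundaries, retain multimapping reads, realign to one unit, and call low-fraction variants. Align the reference copies to each other and flag differing positions as possible artifacts.

Support for this approach comes from human LPA, so its accuracy in plants needs checking. Compare some accessions from each source with repeat-specific amplicons, using F1 = 2TP/(2TP + FP + FN), where TP, FP, and FN count true, false, and missed calls.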